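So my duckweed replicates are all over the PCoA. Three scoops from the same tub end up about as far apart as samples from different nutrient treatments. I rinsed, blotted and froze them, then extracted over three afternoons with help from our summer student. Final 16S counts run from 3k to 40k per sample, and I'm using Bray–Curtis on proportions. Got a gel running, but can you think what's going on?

My best bet is that duckweed chloroplast and mitochondrial reads are swamping the bacteria. If they're still in the table, variable host content can drive Bray–Curtis. If you've removed them, that could explain your 3k to 40k spread, and proportions won't cure the noise in shallow samples.

I'd check these in order:

1. Start with host reads and depth. Colour the PCoA by organelle percentage and final count, then remove organelles, rarefy to 3k and replot. Repeat at 10k with the samples that qualify. If replicates tighten, you can probably keep these data.

2. Colour by extraction afternoon and operator, since grinding differences change which bacteria lyse. If either separates samples, include it in your PERMANOVA, provided treatments were spread across batches. Check any blanks for taxa shared with shallow samples.

3. Consider the scoops themselves. Roots, older fronds and leftover water carry different communities. Next time, pool five small scoops per tub and standardise rinsing and wet mass.

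If it's still unclear, grind leftover material into one powder and have each of you extract three aliquots. Tight clustering points to real patchiness and perhaps a small nutrient effect, while scatter points to processing.

For any rerun, randomise extraction order and add PNA clamps if host reads dominate. Scoops are subsamples, so test treatments with tubs as your replicates.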